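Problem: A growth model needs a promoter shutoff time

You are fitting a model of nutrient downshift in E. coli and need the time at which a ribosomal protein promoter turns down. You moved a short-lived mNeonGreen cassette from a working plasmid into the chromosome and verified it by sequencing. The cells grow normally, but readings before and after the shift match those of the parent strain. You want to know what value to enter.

Enter nothing yet, because these readings do not establish that the promoter is off. The ssrA degradation tags LVA and AAV can work on plasmids yet make a strongly expressed single-copy reporter undetectable.

To diagnose this, put untagged mNeonGreen at the same locus and compare both strains with the nonfluorescent parent. If only the untagged reporter glows, suspect excessive degradation.

The main remedy is to rebuild with ASV. Although classed as slow, it brings the unusually tag-sensitive mNeonGreen to a half-life of approximately one hour. It requires ClpXP. If the signal remains too faint, raise expression.

Outcomes vary among laboratories and species, so validate the replacement. Give susceptible cultures chloramphenicol and spectinomycin, and read them every ten minutes over three hours. Using background-subtracted fluorescence per unit optical density, find when the ratio of tagged to untagged signal drops by half. Do this before and after downshift, as behavior in prolonged starvation is unknown. Confirm a known shutoff, then refit your model with the measured reporter decay and growth dilution included.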